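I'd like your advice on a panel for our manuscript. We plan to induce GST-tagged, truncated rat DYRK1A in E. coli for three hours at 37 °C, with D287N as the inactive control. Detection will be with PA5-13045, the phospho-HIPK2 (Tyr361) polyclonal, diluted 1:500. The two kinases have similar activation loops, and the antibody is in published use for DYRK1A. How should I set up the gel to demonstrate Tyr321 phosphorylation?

Add Y321F, and expect to change the claim. With bacterial truncated rat DYRK1A, this antibody gives a band even when residue 321 is a phenylalanine that cannot be phosphorylated. Loop similarity and citations don't establish specificity, and D287N will look reassuringly clean regardless, since it carries no autophosphorylation anywhere.

Here is what I would do.

1. Induce and purify wild type, D287N and Y321F in parallel.
2. Load the same amount of each in neighboring lanes and probe them together.
3. Judge Y321F against D287N. If it is above that background, handle the antibody as not site-specific.
4. If it is blank, count that in favor of specificity only after showing that Y321F still autophosphorylates elsewhere, as the mutation can weaken the kinase.

Please don't deduct one band from another to get a "true" Tyr321 value. The mutation might divert phosphorylation, so your wild-type signal could still be nearly all Tyr321.

Keep the antibody, and present a wild-type band that D287N lacks as "tyrosine autophosphorylation" in the manuscript.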